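In a cookie rich in egg, an antibody assay may detect about four-fifths of the allergen. At trace levels it may detect little more than a third, for unknown reasons. Correcting a trace reading with the rich cookie's factor therefore understates the content. A factor obtained in one range need not describe another.

**Worked case**

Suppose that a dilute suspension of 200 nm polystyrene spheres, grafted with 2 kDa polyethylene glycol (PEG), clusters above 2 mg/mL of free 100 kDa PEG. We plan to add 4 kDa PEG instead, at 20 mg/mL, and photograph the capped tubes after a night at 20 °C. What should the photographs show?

Any forecast here extends behaviour at one size to a much smaller size, and so presumes that nothing else changes along the way. The long polymer corresponds to the rich cookie, and the short polymer to the trace sample, though only the reasoning is shared. Hard-sphere theory says that short chains are nearly as effective by mass, making 20 mg/mL look generous. It overrates them here, possibly because they penetrate the grafted layer. Unchanged tubes could then be misread as showing that short PEG cannot flocculate these spheres.

Expect a uniformly milky suspension. The sparse evidence for this latex indicates that 2–8 kDa PEG requires 40–50 times the mass concentration, about 80–100 mg/mL. To photograph separation, use a 300 mg/mL stock to add tubes at 60, 80, 100, 125 and 150 mg/mL. Those above onset should form sediment rapidly.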